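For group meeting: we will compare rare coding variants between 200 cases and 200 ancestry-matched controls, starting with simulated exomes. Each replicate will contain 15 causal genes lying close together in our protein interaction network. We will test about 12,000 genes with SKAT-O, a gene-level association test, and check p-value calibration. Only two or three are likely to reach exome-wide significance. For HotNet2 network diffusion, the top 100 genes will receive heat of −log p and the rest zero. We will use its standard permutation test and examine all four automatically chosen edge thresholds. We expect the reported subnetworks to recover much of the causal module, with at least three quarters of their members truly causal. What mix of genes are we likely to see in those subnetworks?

It helps to start with what earns a gene its place in a subnetwork. HotNet2 draws a directed edge when one gene sends enough heat to another, then reports groups whose members can all reach each other. A gene with zero heat sends none, so any causal gene outside your top 100 cannot be recovered, however central it is to the module.

Among those 100, at least 85 must be noncausal. Good calibration does not make them cold: across 12,000 tests, chance alone gives heats from about 2 to 4 on a base-ten scale, against 5.4 at exome-wide significance. Beyond your two or three strong hits, causal genes will therefore look much like the lucky null genes.

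Can proximity separate them? It should favour your clustered causal genes, but interaction networks have short paths, so some heated null genes will probably lie near the module or each other. The automatic thresholds add to this risk. They are normally chosen so that the largest components in permuted data reach about 5, 10, 15 and 20 genes. With only 100 heated genes, that means accepting links weak enough to assemble chance groups as large as your module. Even if eight causal genes join up, just three passengers take you below three quarters.

The permutation test will not remove them, because it asks whether there are unusually many subnetworks above a given size. It does not test individual members, and the four thresholds give nested views of the same data.

I would expect a partial causal core mixed with chance-associated genes, plus some wholly noncausal subnetworks. The strictest threshold may give a small, cleaner core, but overall purity is likely to fall short of three quarters, with noncausal genes probably the majority at looser thresholds. Run the simulation as a test of that expectation, scoring precision and recall separately at each threshold.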